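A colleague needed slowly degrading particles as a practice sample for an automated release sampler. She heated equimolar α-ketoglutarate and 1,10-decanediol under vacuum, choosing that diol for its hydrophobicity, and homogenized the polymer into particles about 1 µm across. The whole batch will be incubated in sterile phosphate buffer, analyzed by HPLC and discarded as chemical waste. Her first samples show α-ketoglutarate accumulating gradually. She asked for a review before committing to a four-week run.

Her choice is reasonable, and she should continue. Decanediol becomes a concern when these particles are given to living cells. Bone precursors engulf them, hydrolysis frees a diol alongside each α-ketoglutarate, and differentiation can fall when it was meant to rise. Stimulated macrophages can also become more inflammatory. This batch goes from buffer to the instrument to waste, so there are no cells to harm, and selecting the diol for slow hydrolysis suits the purpose.

The run needs only the ordinary steps.

1. Wash and dry the particles, then record their size, since surface area affects release.
2. Weigh equal portions into at least three vessels and add a known volume of buffer. Keep them sealed and gently agitated at a fixed temperature.
3. Include a buffer blank and a solution of free α-ketoglutarate. These will reveal interfering peaks and any loss of analyte over four weeks.
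4. Calibrate the HPLC with standards in the same buffer, and confirm that the sampling filter retains particles while passing the analyte.
5. Sample at the start, several times on the first day, and every few days thereafter. Replace each withdrawn volume with fresh buffer and monitor pH, because the products are acidic.
6. Calculate cumulative release as the current concentration times the vessel volume, plus the amounts removed in all earlier samples. Divide by the starting α-ketoglutarate content to obtain the fraction released. With a repeat-unit mass of 256 for octanediol polymer and 284 for hers, each milligram of her material holds about 3.5 µmol.
7. Draw occasional samples by hand and compare them with the automated ones to detect carryover or volume errors.

If the replicates agree and the manual samples match, the material has done its job. There is no reason to remake it with another diol.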